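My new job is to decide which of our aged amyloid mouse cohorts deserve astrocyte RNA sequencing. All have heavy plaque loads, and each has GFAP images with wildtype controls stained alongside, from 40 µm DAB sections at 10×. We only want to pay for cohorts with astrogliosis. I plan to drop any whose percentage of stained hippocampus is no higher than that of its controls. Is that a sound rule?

My rule could discard a cohort we want. With abundant plaques, total GFAP coverage can lie below wildtype despite focal astrogliosis. Labs get different results on this, so I need to check our own tissue. I'll threshold once per cohort, measure the total, remove objects under 1400 µm² from the same mask, and measure the clustered coverage that remains. Both go in my table, per mouse and hippocampal subregion. I'll keep any cohort whose total clearly rises, or whose clustered coverage stays above wildtype across nearby thresholds and cutoffs.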